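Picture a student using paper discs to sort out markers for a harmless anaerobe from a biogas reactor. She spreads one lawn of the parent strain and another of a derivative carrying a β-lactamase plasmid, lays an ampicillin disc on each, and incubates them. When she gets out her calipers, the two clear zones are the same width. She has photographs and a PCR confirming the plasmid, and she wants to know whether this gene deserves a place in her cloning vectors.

Both zones come from one drug on agar, so her verdict reaches no further than that. The same gene might protect against carbenicillin, or against ampicillin in broth. Before rejecting it, she should titrate both drugs separately, on plates and in liquid, with the parent alongside. She needs close steps, say 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, because the range where only the marked strain grows can be less than twofold wide. Neither alternative is guaranteed to work, but until she looks, the gene remains a candidate.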